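Labels taken beyond the stage or tissue where they were validated often mark additional cell types.

In fly ovaries, a fluorescent tag for mutant cells can also appear in normal cells from stage 6, probably through incomplete repression. Averaging over everything fluorescent then shrinks the apparent effect of the mutation.

In mice, the G42 reporter identifies fast-spiking neurons in neocortex but marks slower ones in piriform cortex. Recording more of those cells only gives a more precise description of the wrong population, however careful the technique.

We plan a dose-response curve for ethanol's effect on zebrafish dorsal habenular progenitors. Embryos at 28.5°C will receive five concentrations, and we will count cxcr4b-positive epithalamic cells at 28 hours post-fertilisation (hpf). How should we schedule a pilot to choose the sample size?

This count also admits every labelled cell, so unintended ones can mask a change regardless of replication.

- **Label:** cxcr4b matches the fly tag and G42.
- **Unsafe setting:** 28 hpf matches late egg chambers and piriform cortex.
- **Unintended cells:** Pineal projection neurons match normal follicle cells and slow neurons.

If ethanol spares the pineal, the curve could stay flat despite complete progenitor loss.

Bilateral staining at 28 hpf is mainly pineal, with at most a few habenular cells on the left, so that pilot would estimate the wrong variance. Schedule it for about 36 hpf, matching developmental stage across doses. Count habenular cells separately from the pineal, and base sample size on their variation among embryos and clutches. Reserve embryos at every dose for brn3a confirmation at 48 hpf.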